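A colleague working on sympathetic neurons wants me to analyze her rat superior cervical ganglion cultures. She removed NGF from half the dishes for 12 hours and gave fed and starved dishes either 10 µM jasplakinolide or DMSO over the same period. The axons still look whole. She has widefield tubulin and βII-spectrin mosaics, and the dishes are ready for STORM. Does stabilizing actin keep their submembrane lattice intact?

Normally I would find well-stained axons and score their periodicity, but that assumes spectrin stays put. In mouse sensory axons, this drug concentration maintains order in most places while depleting spectrin from others. Starvation alone disrupts order and spares coverage. I could therefore call a patchy axon fully protected.

I'll choose unbundled axons with the spectrin channel hidden. Distal shafts are my starting point, because proximal DRG axons appear poorly periodic even when healthy. Her fed DMSO dishes will show whether that applies here.

For coverage, I'll register and binarize the mosaics, thin tubulin to centerlines, and divide spectrin-positive centerline length by the total. I'll use one background-derived threshold, vary it to check the group ranking, and require continuous, focused tubulin across every gap.

For order, I'll autocorrelate 1,900 nm STORM segments in 10 nm bins, average per axon, and subtract the 95 nm trough from the 190 nm peak, testing whether empty segments change the answer.

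She gets both measures. Evidence for gaps comes from one system and dose, so her drug-only dishes must establish any loss here.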